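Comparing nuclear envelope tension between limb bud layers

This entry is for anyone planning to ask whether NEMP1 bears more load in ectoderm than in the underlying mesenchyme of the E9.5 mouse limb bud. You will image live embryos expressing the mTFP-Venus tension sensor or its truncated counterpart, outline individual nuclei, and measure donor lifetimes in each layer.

Do not assign zero force to the truncated construct. Such controls usually read shorter than their sensors, because stretching lengthens lifetime. In this tissue, NEMP1 and nesprin-2G sensors both read shorter than their controls, yet shorten further when contractility is inhibited.

1. Schedule sensor, truncated and donor-only embryos together. Donor alone defines zero FRET, so readings below it demonstrate energy transfer.

2. Divide sensor and truncated embryos between vehicle and 5 µM Y-27632 for 1 h in roller culture. This is the key comparison, because it establishes force dependence whichever construct reads shorter.

3. Image every group under identical conditions, so that acquisition differences do not become construct differences.

4. Fit each whole field by Poisson likelihood, using a bi-exponential convolved with a Gaussian instrument response. Use one exponential if sufficient. This separates the sensor's lifetime from the very fast initial decay, which is probably autofluorescence.

5. Fix the instrument response and any fast lifetime, then fit each nucleus. Single nuclei supply fewer photons for estimating these shared terms.

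6. Compare sensor and control means. Spread is unhelpful because a working sensor can vary just as much as its control. A reversed order alone shows neither failure nor compression.

7. Confirm that the control localises like the sensor and reads alike in both layers. This supports a sensor difference between layers, although a reversed control can pass both checks.

8. Read the order and the drug response together. A shorter, steady control that the sensor approaches even partway is an acceptable baseline. Tension cannot yet be inferred when neither construct responds or both shift alike.

9. For NEMP1, expect a reversed order with only the sensor responding. On that result, report ectoderm minus mesenchyme within the sensor, and describe the layer with the longer lifetime as under relatively higher tension.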